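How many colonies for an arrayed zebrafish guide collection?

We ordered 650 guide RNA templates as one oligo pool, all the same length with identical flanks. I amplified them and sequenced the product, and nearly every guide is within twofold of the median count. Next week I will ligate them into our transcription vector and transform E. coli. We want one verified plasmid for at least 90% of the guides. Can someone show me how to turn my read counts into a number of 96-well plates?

Best answer: Most people would simulate random draws from those counts, but that assumes the proportions survive ligation, transformation and plating. They can change drastically, even with matching lengths and flanks. Your simulation is a best case that could be roughly 10 to 45 percentage points too high. That range rests on little evidence, and some pools clone evenly, so measure yours.

Aim for far more independent transformants than picks, and keep outgrowth short. Scrape plates holding many more colonies than you intend to pick, saving sister plates for picking. Sequence the scraped plasmids with minimal PCR.

For N picks, average 1 − (1 − u·p·q)^N over all 650 guides. Here p is each guide's frequency in the scrape, or zero if unseen. Sequence a few dozen individual clones to estimate q, the error-free fraction, and u, the fraction of picks that are pure and readable.

Find where the curve reaches 90% and divide N by 96. If it levels off earlier, reclone or reorder the missing guides as a small pool. Additional plates will rarely turn up guides that cloning depleted.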